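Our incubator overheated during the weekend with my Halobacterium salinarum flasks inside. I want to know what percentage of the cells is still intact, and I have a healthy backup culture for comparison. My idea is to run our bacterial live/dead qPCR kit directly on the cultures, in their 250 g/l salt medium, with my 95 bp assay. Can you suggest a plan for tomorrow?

Run that way, even a dead flask would look partly alive. Make spheroplasts first: resuspend pellets in 2 M NaCl, 25 mM KCl and 15% sucrose, then allow 10 minutes with 5 mM EDTA to dismantle the S-layer. Sucrose supports the living cells, preserving their signal. Now apply the kit's propidium monoazide and use an amplicon near 580 bp.

Spheroplasting with a short amplicon buys only about 3 cycles of dead-cell suppression, length without EDTA about 6, and both over 10. Testing has covered just one strain, so try your backup first, both alive and heat-killed.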